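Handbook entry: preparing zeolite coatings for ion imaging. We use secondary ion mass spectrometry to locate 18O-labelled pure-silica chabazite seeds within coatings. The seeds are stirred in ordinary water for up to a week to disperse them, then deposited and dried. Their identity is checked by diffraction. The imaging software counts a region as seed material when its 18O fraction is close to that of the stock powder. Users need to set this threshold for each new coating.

1. Do not take the threshold from the dry stock. Liquid water exchanges oxygen throughout these hydrophobic crystals, even without detectable silanols. Their bonds re-form, so diffraction can look unchanged while seeds fall below the threshold.

2. Estimate the remaining label as x = x0 + f(xw − x0), where x0 is the stock's 18O fraction, xw is the water's and f is the fraction exchanged. After a week of stirring, expect chabazite to lose up to about half its excess label. This guide is inferred from limited uptake evidence.

3. Treat a small seed-only portion with the same duration, agitation and drying as the coating. Matching matters most, because exchange depends on agitation and is not linear in time.

4. Measure that dry portion against a known standard. Set the threshold between its value and the unlabelled background, since it represents the seeds actually deposited.

5. Keep stock and standards dry, and minimise dispersion time, because exchange begins within hours. Recalibrate any standard that has been wet.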